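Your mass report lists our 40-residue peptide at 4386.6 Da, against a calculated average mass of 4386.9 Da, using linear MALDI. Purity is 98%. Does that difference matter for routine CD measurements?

No, that difference doesn't matter. It is 0.3 Da in about 4,400, or roughly 70 ppm, which is well within normal accuracy for linear MALDI. Comparing against the average mass is correct, and 98% purity is ample for routine CD, so you can go ahead.

These points will affect your spectra much more:

1. Measure the concentration, because lyophilised powder is often only 60 to 90% peptide by weight. Use absorbance at 280 nm if you have Trp or Tyr, and otherwise absorbance at 205 nm or amino acid analysis.
2. Start at 0.1 to 0.2 mg/mL (about 25 to 45 µM) in a 1 mm quartz cell.
3. Use a transparent buffer such as 10 mM phosphate. Chloride absorbs strongly below 200 nm, so use sodium fluoride if you need salt, and avoid DMSO.
4. Scan from 260 to 190 nm, average three to five scans and subtract a matched buffer blank. Discard the region where the detector voltage exceeds the instrument's limit, often around 600 V.

If the peptide is a TFA salt, the counterion is usually fine for CD, but check the pH after dissolving, since residual acid can overwhelm a dilute buffer.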